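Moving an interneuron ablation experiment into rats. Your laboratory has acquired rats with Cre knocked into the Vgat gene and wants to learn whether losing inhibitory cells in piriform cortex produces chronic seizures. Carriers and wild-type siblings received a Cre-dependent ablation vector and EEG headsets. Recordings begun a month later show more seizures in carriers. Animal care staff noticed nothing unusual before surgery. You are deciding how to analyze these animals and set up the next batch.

Likely difficulty: Every ablated rat carries the insertion and no control does, so its effects are counted as effects of ablation. An insertion at Vgat may itself weaken inhibition. In heterozygous Vgat-FlpO mice, something like half can seize after injection and implantation with no ablation, at frequencies similar to those found weeks after cell loss. Uneventful handling does not exclude this. The mouse evidence is sparse and may not extend to rats, so test your own line.

Existing animals: Describe their seizures and say that the design cannot distinguish ablation from susceptibility of the line. Cell counts will not settle the matter.

Next batch:

1. Assign carrier siblings at random to ablation or control, and operate on them identically. This is the most important change. List wild-type results separately.

2. Use a virally expressed receptor that kills cells only when its ligand is given. Include carriers with receptor plus saline and carriers with reporter plus ligand. If your vector kills upon expression, you lose the clean baseline, and carriers given a control vector become indispensable.

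3. Wait two weeks after surgery, then take at least seven days of uninterrupted video-EEG before ablation. The probability of an empty record is exp(−rT) for r seizures per day over T days. A rat averaging one seizure in ten days is missed about half the time in a week, and more often if seizures cluster, so extend as needed.

4. Keep recording during ablation and for four weeks or more afterward. Score weeks separately, because the strongest effect may come first.

5. Compute each rat's change in seizure frequency from baseline. The effect is the ablated carriers' mean change minus the control carriers' mean change.

6. Look for drift in control rates and for any relationship between baseline and response.

Interpretation: Baseline seizures limit the claim to worsening of epilepsy. Later seizures may also partly reflect prolonged early ones. If well-monitored control carriers never seize, concern about the line recedes.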